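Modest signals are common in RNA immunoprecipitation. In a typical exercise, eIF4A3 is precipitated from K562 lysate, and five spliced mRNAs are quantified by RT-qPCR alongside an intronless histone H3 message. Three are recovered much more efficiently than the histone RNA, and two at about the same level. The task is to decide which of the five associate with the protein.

Matching the histone signal does not establish absence of binding, because eIF4A3 also contacts intronless messages. Using one as background can cancel real signal.

Instead, precipitate an equal portion of lysate with the same amount of matched IgG. For each primer pair, divide percent input with anti-eIF4A3 by percent input with IgG. Reproducible ratios above one support association. Regard H3 as a comparison transcript that may be weakly bound.

Some intronless RNAs do look negative under some protocols. Before calling yours unbound, confirm that its recovery is IgG-like and does not fall upon eIF4A3 knockdown.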